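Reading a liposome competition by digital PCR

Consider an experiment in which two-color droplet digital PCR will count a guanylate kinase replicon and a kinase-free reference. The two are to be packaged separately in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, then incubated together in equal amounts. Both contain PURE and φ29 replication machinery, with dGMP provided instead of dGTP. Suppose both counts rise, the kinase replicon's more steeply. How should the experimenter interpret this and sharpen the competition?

A hasty report would conclude that the reference replicates without any need for kinase, or that the droplets were misclassified. Yet in these liposomes, kinase-free DNA that cannot replicate alone is copied substantially in the company of producers. Separate packaging does not confine the benefit, even though nucleotides are charged. Leakage through the bilayer is the probable route, with fusion and temporary rupture also possible.

Digital PCR counts those additional copies faithfully. Its droplets partition the DNA after the sharing has occurred, so better counting cannot recover the lost selectivity.

The correction belongs in the liposomes. Prepare them from DOPC/DOPE/DOPG/cardiolipin/cholesterol in molar proportions of 35/25/8.5/1.5/30. Use newly coated beads, because holding these beads at −20 °C past two days can harm the reaction. Count both targets before and after incubation, calculate each fold increase, and divide the kinase value by the reference value. Cholesterol raises this ratio approximately twofold in an equal mixture, while leaving some reference amplification.

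Run the competition in the cholesterol membrane, and treat the reference as a growing competitor to be measured at both times.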